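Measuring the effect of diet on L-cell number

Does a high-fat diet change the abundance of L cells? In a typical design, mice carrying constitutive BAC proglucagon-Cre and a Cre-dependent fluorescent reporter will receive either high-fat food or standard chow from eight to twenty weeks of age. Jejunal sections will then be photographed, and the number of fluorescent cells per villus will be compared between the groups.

Counting every fluorescent cell overestimates L cells, because this driver also marks GLP-1-negative mesenchymal cells in the villus core. Neither newborn validation nor a direct promoter reporter reveals them.

Score the lamina propria separately at twenty weeks in both diet groups, with Cre-negative reporter littermates as controls. Separate reporter co-stains with GLP-1, vimentin and α-smooth muscle actin offer workable characterisation. The mesenchymal markers each miss some labelled stroma, so combine position, shape and hormone staining.

Compare the diets using epithelial, GLP-1-positive cells, and report labelled stroma as a separate count.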